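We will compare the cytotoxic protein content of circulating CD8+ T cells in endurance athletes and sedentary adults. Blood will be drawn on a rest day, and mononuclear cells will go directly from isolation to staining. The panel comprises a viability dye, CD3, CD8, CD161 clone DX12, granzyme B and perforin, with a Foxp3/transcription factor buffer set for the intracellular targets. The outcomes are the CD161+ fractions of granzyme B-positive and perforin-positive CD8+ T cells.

CD161 will be stained on the cell surface before fixation, as is standard. That order becomes misleading after strong stimulation such as PMA/ionomycin, which appears to internalize the receptor and makes it necessary to add the antibody after permeabilization. Our cells go directly from isolation to staining, so there is no stimulation-induced loss to recover. Having intracellular targets in the panel does not itself require a change.

Samples will be processed and analyzed as follows.

1. Freshly isolated cells will be washed and labeled with the fixable viability dye.
2. Titrated antibodies to CD3, CD8 and CD161 will be applied together for 30 minutes at 4°C, and unbound antibody will be washed away.
3. Cells will be fixed and permeabilized according to the kit instructions, and Fc receptors will be blocked.
4. Antibodies to granzyme B and perforin will be added in permeabilization buffer for 30 minutes at 4°C.
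5. After two washes in that buffer, samples will be acquired with the same instrument settings for both groups.
6. An analyst unaware of group membership will select single, live CD3+ CD8+ lymphocytes. Boundaries for CD161, granzyme B and perforin will come from fluorescence-minus-one controls taken through the whole procedure. A CD161-negative population within each sample will serve as a check on nonspecific binding.
7. For each participant, the count of CD161+ granzyme B-positive CD8+ T cells will be divided by the count of all granzyme B-positive CD8+ T cells. The calculation will be repeated for perforin.

Each participant will contribute one value per outcome. We will present group medians and interquartile ranges, compare groups with Mann-Whitney tests, and apply a Holm correction for the two outcomes. Event counts will accompany the fractions so that imprecise values can be recognized. Results will be described as surface CD161 expression on unstimulated cells.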